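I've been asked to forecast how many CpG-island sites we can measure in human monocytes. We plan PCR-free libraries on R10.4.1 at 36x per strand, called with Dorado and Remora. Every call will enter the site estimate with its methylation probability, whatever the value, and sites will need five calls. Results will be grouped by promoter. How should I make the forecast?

The obvious worry is poor amplification of GC-rich DNA, but these libraries aren't amplified.

The hard minimum makes me pause, because an all-or-nothing rule can exclude a class of real cases that lacks whatever it demands. One mass spectrometry workflow drops correctly identified sugars simply because its database doesn't list them. In nanopore work, the demand that causes trouble is confidence. Discarding the shakiest tenth of calls can leave about 10% of island sites under five, apparently mostly unmethylated ones, probably because they are ambiguous in nearly every read.

But that requires calls to be thrown away, and we keep them all. A site with thirty uncertain calls still has thirty, so reaching five depends on coverage.

I'll make the ordinary forecast. I'll model coverage as negative binomial around 36x, with the spread usual for our libraries, and multiply the probability of at least five calls by the number of island sites.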